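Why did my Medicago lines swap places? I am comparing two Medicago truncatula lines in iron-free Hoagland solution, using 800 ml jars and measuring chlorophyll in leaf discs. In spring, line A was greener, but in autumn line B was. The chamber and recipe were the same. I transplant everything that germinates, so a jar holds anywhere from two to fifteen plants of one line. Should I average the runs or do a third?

Do a third, with the same number of plants in every jar. Averaging will not separate genotype from planting density, and the line that germinated better may simply have looked more tolerant each time.

Iron-starved Arabidopsis induces IRT1, which also carries manganese and zinc, and NRAMP1, which carries manganese. Accumulation of these metals seems to account for part of the yellowing. With many plants in a jar, each receives less and stays greener. The evidence is narrow and comes from Arabidopsis, so treat it as something to test in Medicago.

1. Go back to your records and work out the manganese and zinc available per plant: concentration × jar volume ÷ plant count. A plant in a jar of two had 7.5 times the supply of one in a jar of fifteen. See whether the fuller jars were greener.
2. Run both lines at two, four and eight plants per jar, and pick a density from the chlorophyll readings. I would expect two to yellow most.
3. Fix that number throughout the comparison. Get replication from extra jars and discard spare seedlings.
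4. Remove only iron from the recipe. Keep normal manganese and zinc, and enough sulphate, since sulphur shortage can also soften the symptoms.
5. Replace solution on a common timetable. The best interval is not established, but stretching it to exhaust iron may exhaust other metals too.
6. Grow both lines with iron at that same density.
7. Take discs from young leaves produced during treatment, extract them in pure acetone in the dark, and read absorbance at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by millilitres of extract and divide by total disc area.
8. Compare each line with its own control. If symptoms are faint, assay leaf iron, manganese and zinc before suspecting dirty reagents.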